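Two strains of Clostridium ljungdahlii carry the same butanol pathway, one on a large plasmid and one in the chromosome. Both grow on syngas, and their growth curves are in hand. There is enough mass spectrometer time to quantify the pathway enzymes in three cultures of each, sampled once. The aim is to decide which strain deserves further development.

Harvest each strain as it enters stationary phase, with gas still available. This follows from how the measurement arises. An enzyme's share of soluble protein reflects synthesis, degradation and dilution up to harvest. Write late abundance as L = E × R, where E is early abundance and R is retention. For two strains, L₁/L₂ = (E₁/E₂) × (R₁/R₂). An early exponential sample measures only the first factor. Yet plasmid expression can fall despite selection while integrated expression holds or rises, so the second factor may separate the producers. Measuring L captures their product. The link to output is only correlative, so confirm against final titers.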